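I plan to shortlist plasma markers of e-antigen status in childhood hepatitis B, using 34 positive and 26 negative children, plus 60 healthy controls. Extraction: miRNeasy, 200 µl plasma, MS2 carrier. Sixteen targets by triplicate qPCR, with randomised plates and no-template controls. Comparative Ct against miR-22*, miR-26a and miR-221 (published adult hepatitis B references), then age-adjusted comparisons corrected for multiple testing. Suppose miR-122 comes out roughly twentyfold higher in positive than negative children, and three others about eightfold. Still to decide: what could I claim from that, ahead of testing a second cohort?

I first wonder whether references chosen in adults hold steady in these children. If they were lower in the e-antigen-positive group, every target would look raised. But twentyfold is about 4.3 cycles and eightfold is 3 cycles, so the average of three references would need to move that far to create these results. With equal plasma volumes, carrier and randomised plates, a shift of up to roughly a cycle is plausible, while three or four is not. A one-cycle error would still leave about tenfold and fourfold differences. A shared shift would also lift all sixteen targets together, and could not explain miR-122 standing above the rest. If a reference rose with liver release, it would actually understate the increases. A look at raw reference Ct values by group will settle the size of any error.

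Then I think about what e-antigen status travels with. Positive children tend to be younger and to have much more viral DNA and surface antigen, and their ALT may differ. Age is adjusted for, but the microRNAs could well be tracking viral activity or hepatocyte release. That limits the mechanistic interpretation without undoing their association with status. The four may also be reporting one shared process.

Provided the differences survive the planned correction, I would claim that miR-122 and the three others are substantially higher in the plasma of e-antigen-positive than e-antigen-negative children in this cohort, after age adjustment, and are well-supported candidate markers, with miR-122 leading. I would give the fold changes with confidence intervals, using the healthy controls to show where each group sits, and expect some shrinkage on replication because these were the best of sixteen. Diagnostic cut-offs, prediction of seroconversion, value beyond viral load and any causal role would all need further evidence.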